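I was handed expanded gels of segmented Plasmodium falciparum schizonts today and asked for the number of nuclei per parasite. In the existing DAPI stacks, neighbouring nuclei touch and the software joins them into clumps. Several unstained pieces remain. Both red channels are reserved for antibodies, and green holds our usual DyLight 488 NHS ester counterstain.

I need something marking where each nucleus ends. My instinct is to keep competing protein away from the ester, but plain PBS would emphasise rhoptries and centriolar plaques. Putting 3% BSA in the dye solution itself brings out membranes, including the nuclear envelope. Blocking alone won't do that.

I'll stain spare pieces at 10 µg/mL in 3% BSA/PBS for 2.5 hours, wash, re-expand and image. Then I'll subtract the NHS channel from DAPI and threshold the result into surfaces. The benefit is unquantified, so I'll inspect slices for mergers, splits and eroded interiors.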